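A cell biologist would naturally assume that lung cells which stop dividing, store lipid and display a surfactant protein are good surfactant producers. Yet A549 cultures kept for weeks show all these signs while secreting poorly, probably because of crowding.

A pharmacist might similarly trust high solubility and low crystallinity to ensure fast drug release. But a drug dried together with cellulose can have both and still dissolve slowly, probably because it is trapped inside. Each worker has checked promising attributes while leaving delivery untested.

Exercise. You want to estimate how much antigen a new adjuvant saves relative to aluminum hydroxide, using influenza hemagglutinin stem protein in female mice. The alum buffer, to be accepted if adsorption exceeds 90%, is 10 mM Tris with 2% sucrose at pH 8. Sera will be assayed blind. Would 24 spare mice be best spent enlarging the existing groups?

Solution. Acceptance again rests on an attribute that can persist when performance fails. Adsorption takes the place of the cell marker or solubility, and immunity that of secretion or release. An underperforming benchmark would exaggerate the antigen saved, and larger groups would merely make the wrong figure more precise.

The particular weakness here has to be learned: this antigen adsorbs well at low ionic strength but is much more immunogenic with near-physiological salt. On limited evidence, omitting salt may raise the protective dose tenfold or more.

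Spend the mice on alum in 5 mM Tris, 2% sucrose and 140 mM NaCl, pH 8, after confirming adsorption and intact epitopes. Assign eight each to 0.1, 1 and 10 µg, matching antigen doses, aluminum and mixing times between buffers. Calculate the saving against whichever formulation gives the better antibody response across doses.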